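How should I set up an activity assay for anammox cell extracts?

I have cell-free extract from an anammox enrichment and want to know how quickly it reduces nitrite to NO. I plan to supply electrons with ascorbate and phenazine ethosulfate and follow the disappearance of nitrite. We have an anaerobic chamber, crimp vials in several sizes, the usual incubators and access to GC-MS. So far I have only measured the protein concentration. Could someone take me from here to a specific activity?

Best answer: Put a small volume of dilute extract in a large vial and leave it standing for hours.

A large headspace helps, probably because inhibitory NO escapes into it. That makes shaking tempting, but shaking has been seen to lower activity in "Ca. Kuenenia" assays. There is probably little to gain anyway, since the reaction is slow and NO should diffuse out of a millimeter of liquid within minutes.

1. Working anoxically, prepare 200 mM phosphate at pH 6.2 with 1 mM ascorbate and 0.2 mM phenazine ethosulfate. Lower pH or ascorbate above 2 mM risks reducing nitrite chemically.
2. Add extract to 20–40 µg protein per mL. Prepare controls lacking extract, ascorbate or mediator, all of which should be essentially inactive.
3. Start with 0.5 mM nitrite and seal 0.3 mL in each 20 mL vial.
4. Incubate in the dark at 30 °C without shaking.
5. Measure nitrite at intervals over two to four hours. At 20 µg/mL, expect about a tenth to disappear each hour. Adjust loading and time until the decline is clear but still linear.
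6. Subtract the extract-free slope. Divide the remaining consumption rate in µM/s by protein in mg/mL to get nkat/mg. About 0.7 is a reference value for crude extract.
7. Validate by GC-MS with ¹⁵N-nitrite under helium. Moles of nitrite consumed should equal NO + 2 × N₂O + 2 × N₂, counting dissolved gas by Henry's law, and ammonium formation should be negligible. NO alone understates turnover because it can be reduced further.

The evidence against shaking is thin, and neither the size nor the cause of the loss is known. If you move to another organism, purified enzyme, deeper liquid or much faster reactions, run standing and shaken replicates, each with enzyme-free blanks. Shake only if that improves the corrected rate.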